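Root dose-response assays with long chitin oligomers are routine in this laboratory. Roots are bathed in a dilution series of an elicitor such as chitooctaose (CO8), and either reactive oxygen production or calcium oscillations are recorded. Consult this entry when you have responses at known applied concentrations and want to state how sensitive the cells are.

1. Include 1 mM acetazolamide in the CO8 solutions to inhibit chitinases throughout exposure. Otherwise, Medicago roots can digest roughly half the dose in 10 minutes and seem less sensitive than they are.
2. Before applying those solutions, soak roots in 1 mM acetazolamide for 30 minutes, so inhibition is already established. Rinsing is unreliable because enzyme secretion can continue.
3. Record immediately, since protected CO8 brings earlier calcium oscillations as well as a stronger oxidative burst.
4. Run and report a solvent-matched series too, because it shows the natural response, including degradation.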